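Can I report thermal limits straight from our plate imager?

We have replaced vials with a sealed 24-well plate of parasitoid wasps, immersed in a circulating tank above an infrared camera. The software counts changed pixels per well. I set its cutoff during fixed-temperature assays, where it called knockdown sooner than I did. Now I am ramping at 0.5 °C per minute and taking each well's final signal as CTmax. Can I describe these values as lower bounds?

No, they could well be too high. A submerged plate faces the same risk as vials: warming water may create bubbles or flicker that exceed a fixed-temperature cutoff. One such signal after coma outweighs all the missed twitches. Multiply the delay by your ramp rate, and four minutes becomes 2 °C.

This tendency is not established across instruments, so test yours. Ramp a plate of dead wasps to reset the cutoff, inspect signals long after activity collapses, and calculate automated minus manual CTmax for some wells in every treatment. Your static comparison cannot give the sign of that difference.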